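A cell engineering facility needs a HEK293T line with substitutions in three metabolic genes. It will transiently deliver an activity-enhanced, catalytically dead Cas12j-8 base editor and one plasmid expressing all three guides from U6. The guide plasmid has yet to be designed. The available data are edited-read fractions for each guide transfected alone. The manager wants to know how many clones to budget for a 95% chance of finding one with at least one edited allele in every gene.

First build a bare array of three repeat-spacer units and measure its editing, because the clone budget depends on that construct.

An edited read arises when a functional guide brings the editor to its target. Cas12j needs RuvC for array processing in vitro, so one might predict almost no editing without tRNAs or ribozymes. In HEK293T cells, though, plain arrays supply this dead editor with functional guides by an unknown route, apparently even without a 3′ ribozyme.

Write array editing at site i as aᵢ = rᵢsᵢ, where sᵢ is single-guide editing. Provisionally set rᵢ near one. Evidence is limited, so measure it alongside single guides and their mixture at constant editor and total guide DNA. Consider processing elements only if the array alone underperforms.

With cᵢ independently edited gene copies, the chance of at least one edit is qᵢ = 1 − (1 − aᵢ)^cᵢ. Independent sites give p = q₁q₂q₃. Requiring (1 − p)^N ≤ 0.05 yields N ≥ ln(0.05)/ln(1 − p). Edits tend to cluster in well-transfected cells, so revise p after genotyping the first clones.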